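A measurement merges whatever it cannot tell apart, and I am likely to label the result with the name I had in mind. Two things I read today make that point.

People hunting for self-cleaving DNA collect the gel band where shortened strands belong. With leftover salt, some intact guanine-rich strands fold tightly, probably as quadruplexes, and run to that very spot. Activity looks high while the pool fills with molecules that cut nothing.

On brain blots, an antibody to one domain of amyloid precursor protein sees both the secreted and full-length forms, which run almost together. Calling the whole band secreted inflates the amount. In either case, only a test of some other property exposes the extra occupant.

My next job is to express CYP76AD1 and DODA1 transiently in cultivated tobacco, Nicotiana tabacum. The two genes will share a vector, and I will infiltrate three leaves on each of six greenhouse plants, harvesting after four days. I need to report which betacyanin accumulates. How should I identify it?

Nothing in my vector decides where a sugar goes. When a host makes that decision, it can produce an isomer with all the expected atoms. My equivalent of a gel position would be m/z 551.15 and absorbance near 538 nm, which fit betanin, isobetanin and gomphrenin I. I could report plenty of betanin while having hardly any. Unlike folded DNA, these isomers differ covalently, so desalting won't help.

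In N. benthamiana, limited evidence points to gomphrenin I, probably from a host enzyme glucosylating betanidin at position 6 rather than 5. For tobacco that is only a suspicion. I will get gomphrenin I from Gomphrena globosa flowers, locate betanin with beetroot extract, and resolve them on C18, starting with 2–22% acidified acetonitrile over 20 minutes. I will assign my peak by retention time, then spike each standard separately. The right one should give a taller, unsplit peak.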